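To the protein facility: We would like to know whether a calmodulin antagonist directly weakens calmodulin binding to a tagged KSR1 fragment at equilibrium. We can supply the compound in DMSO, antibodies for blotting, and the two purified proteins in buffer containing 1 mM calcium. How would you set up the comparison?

Reply: Inhibitor comparisons can mislead when something is dismantling the control complex, since stopping that process leaves extra complex behind. In fibroblasts overexpressing KSR1, for example, EGF drives calmodulin off the scaffold, and the antagonist CGS9343B preserves binding by preventing this.

That requires a stimulus and machinery to respond to it. Your two purified proteins have neither, so a plain comparison of vehicle and compound answers the question. We will equilibrate them with a range of doses at matched DMSO, capture the fragment, and wash briefly with calcium and compound still present. After subtracting binding to empty beads, we will divide calmodulin by recovered fragment. Read a dose-dependent fall as weakened binding.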